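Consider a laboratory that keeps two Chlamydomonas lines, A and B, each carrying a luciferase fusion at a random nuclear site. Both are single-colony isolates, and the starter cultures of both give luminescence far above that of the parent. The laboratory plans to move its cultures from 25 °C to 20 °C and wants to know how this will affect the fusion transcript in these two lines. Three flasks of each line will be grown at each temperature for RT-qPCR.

The choice of procedure depends on what each RNA sample represents. When it represents many untested transformants, non-expressers often predominate, and RT-qPCR can fail to separate constructs that differ in reporter activity. Since laboratories obtain widely differing shares of expressers, such work begins with a count of active clones. In this example, each sample represents one line with demonstrated activity, and the question extends no further than A and B. The standard calculation therefore applies directly.

Harvest all flasks at a similar cell density and prepare DNase-treated RNA. Amplify the fusion transcript and a reference that is stable across the two temperatures, with the customary negative controls. Subtract the reference Cq from the fusion Cq to obtain each flask's ΔCq. Within each line, subtract the mean ΔCq at 25 °C from the mean at 20 °C. This difference is ΔΔCq, and 2^(−ΔΔCq) is the relative transcript level in the cooler cultures. Give this value and its confidence interval for each line, and read it as that line's response to temperature.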